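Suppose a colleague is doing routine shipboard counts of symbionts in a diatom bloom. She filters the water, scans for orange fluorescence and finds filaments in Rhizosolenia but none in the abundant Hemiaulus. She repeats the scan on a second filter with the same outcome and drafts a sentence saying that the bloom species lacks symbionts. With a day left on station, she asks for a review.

She should gently crush live Hemiaulus on glass before keeping that sentence. After teasing out the contents, she should look for trichomes with heterocysts in any colour, using transmitted light and epifluorescence that passes red.

Informal North Pacific observations show that bloom-forming Hemiaulus can be almost fully occupied by red-fluorescing symbionts that are invisible on filters. Her population may or may not be similar, and neither a second filter nor Rhizosolenia can decide it. If symbionts emerge, she should rescore using crushed cells. If none do, she should write "none detected" and give the number examined.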